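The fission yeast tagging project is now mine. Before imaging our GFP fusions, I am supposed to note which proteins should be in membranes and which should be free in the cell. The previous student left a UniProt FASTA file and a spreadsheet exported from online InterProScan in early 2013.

I cannot read an empty helix column as "soluble". Back then, exact UniProt matches could return domains but silently lack transmembrane results, reportedly because of a licence restriction. I need an actual calculation, so the complete sequences go into standalone TMHMM. If only InterProScan is available, I will turn off lookup or log one conservative swap in a disposable copy, sparing ends, hydrophobic runs and catalytic motifs. The evidence is anecdotal and versions vary, so I will also check whether a known membrane protein shows helices only after such a swap.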